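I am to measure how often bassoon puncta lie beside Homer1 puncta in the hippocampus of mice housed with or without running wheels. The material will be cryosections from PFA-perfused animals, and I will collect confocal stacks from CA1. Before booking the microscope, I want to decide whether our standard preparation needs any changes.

I would worry about false pairs if these were synaptosomes in suspension. Those particles aggregate even unfixed, and formaldehyde adds clumps to crude mouse preparations, at least by eye. That would call for another fixative and a mixed-dye check.

But perfusion fixes my terminals where they sit in the tissue. They never float freely or get pelleted together, so they cannot gather into such clumps. I will keep PFA, stain both groups together, use identical imaging settings, and count adjacent puncta as usual, with each mouse as one replicate.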